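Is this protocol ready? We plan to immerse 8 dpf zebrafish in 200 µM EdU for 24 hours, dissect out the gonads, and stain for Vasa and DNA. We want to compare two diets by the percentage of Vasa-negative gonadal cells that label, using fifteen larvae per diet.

**Best answer:** Skin pigment is the usual concern, but dissection removes it from view.

Your readout does require incorporation on top of replication, and indirect signals can miss real activity. Similarly, mice can carry gut bacteria that faecal cultures miss, for unknown reasons. In these larvae, dividing germ cells can escape EdU labelling, possibly through poor incorporation. Reports conflict, so anyone scoring germ cells should check against phospho-histone H3.

For that to mislead you, the cells being scored must be ones that fail to label. Yours are Vasa-negative, meaning the soma, which labels well at this age, dose and duration. Expect something like 70% in normal larvae. Go ahead with EdU, and divide labelled somatic nuclei by all somatic nuclei in each gonad.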